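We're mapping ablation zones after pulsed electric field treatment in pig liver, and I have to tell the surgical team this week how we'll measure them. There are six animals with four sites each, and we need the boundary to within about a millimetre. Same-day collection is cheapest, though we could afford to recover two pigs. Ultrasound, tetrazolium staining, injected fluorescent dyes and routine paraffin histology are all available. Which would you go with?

I'd use tetrazolium (TTC) staining on fresh slices as the main measurement, checked against paraffin histology. Collect four pigs the same day and recover two for 24 to 48 hours. Cells die over hours after electroporation, so the recovered animals tell you whether the early boundary holds.

For the same-day pigs, wait at least three hours after the last ablation, longer if practical, and record the interval for each site. Earlier staining can underestimate the lesion because dying cells retain enzyme activity. Use ultrasound to place electrodes and relocate sites, as it won't reliably give you a millimetre boundary. Ask the surgeons to mark each site with a capsule suture and record electrode direction and depth.

Cut the unfixed liver into 3 to 5 mm slices perpendicular to the electrodes, using a slicing guide. Brief chilling makes this easier. Incubate in 1% TTC in phosphate-buffered saline at 37°C for 15 to 30 minutes in the dark, then photograph both faces with a ruler and trace the pale zone blind. This should give about millimetre precision within each slice, but depth is limited by slice thickness, so cut along the electrodes if depth matters most.

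Fix at least one matching slice per site for H&E, including the border and normal liver. Photograph it before processing so that you can correct for shrinkage, which can exceed your tolerance. If early TTC and histology disagree, or the recovered lesions differ consistently at matched settings, base your final size estimates on the recovered pigs, remembering that those eight sites represent only two animals.

Injected dyes such as propidium iodide are better if you want to map permeabilisation, but given around treatment they also label cells that recover.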